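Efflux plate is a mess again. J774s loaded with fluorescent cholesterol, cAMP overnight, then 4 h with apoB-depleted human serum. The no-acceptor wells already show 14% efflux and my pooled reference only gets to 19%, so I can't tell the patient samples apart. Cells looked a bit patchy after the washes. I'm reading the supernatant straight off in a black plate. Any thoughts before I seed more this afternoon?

Detached cells in your supernatant are my best bet, since they count as efflux. Spin it at 500 g for five minutes and read only the top portion. Try that on today's leftovers, because a drop in background would confirm it.

This afternoon, seed for about 80% confluence on assay day, ideally on poly-D-lysine, and wash gently with warm medium down the wall.

If spinning doesn't help, suspect leftover label or dying cells. Add a gentle wash after equilibration, leave BSA out of the efflux medium and check viability after cAMP.

Use phenol red-free medium and subtract cell-free blanks for each serum. Before using more patient samples, run your reference at 1, 2 and 2.8%, with and without cAMP. If there's no induction, try fresh cAMP and lower-passage cells.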